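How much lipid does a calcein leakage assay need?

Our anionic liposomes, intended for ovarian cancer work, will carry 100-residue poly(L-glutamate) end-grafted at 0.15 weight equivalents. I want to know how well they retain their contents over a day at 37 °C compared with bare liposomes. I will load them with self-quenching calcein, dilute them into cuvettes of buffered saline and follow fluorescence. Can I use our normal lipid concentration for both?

Leakage curves arise because concentrated calcein is quenched inside a liposome and brightens when it escapes and is diluted. The signal depends on how much dye is trapped and how much gets out.

This coating becomes a dosing concern when signal depends on particles binding to or entering cells. In one ovarian cancer line at least, dense poly(L-glutamate) grafts give around tenfold less association than bare liposomes, while the polymer layered over poly(L-arginine) gives around tenfold more. Anchored hyaluronan, meanwhile, increases uptake in CD44-rich liver cancer cells. That is why cell experiments call for checking each polymer and attachment against bare particles.

Your cuvettes contain liposomes and saline. Nothing has to attach to a cell to be counted, so the standard procedure applies.

1. Remove unencapsulated calcein from both preparations on a size-exclusion column. Match the buffer's osmolarity to the liposome interior so that osmotic stress does not drive release.
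2. Dilute both to your normal lipid concentration in warm buffer, preparing replicate cuvettes and a buffer blank.
3. Read the starting fluorescence, F0, with excitation near 495 nm and emission near 515 nm. Choose settings that keep a fully lysed sample within the linear range.
4. Hold the capped cuvettes at 37 °C in the dark, and read the fluorescence, Ft, at each time point.
5. After the last reading, add Triton X-100 to 0.1% and mix to release the remaining dye. Record Fmax, correcting for any appreciable added volume.
6. Calculate percentage leakage as 100 × (Ft − F0) / (Fmax − F0), and plot it against time for both preparations.

Using each cuvette's own maximum accounts for differences in the amount of dye loaded. Go ahead with your usual lipid concentration for both the grafted and bare samples.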